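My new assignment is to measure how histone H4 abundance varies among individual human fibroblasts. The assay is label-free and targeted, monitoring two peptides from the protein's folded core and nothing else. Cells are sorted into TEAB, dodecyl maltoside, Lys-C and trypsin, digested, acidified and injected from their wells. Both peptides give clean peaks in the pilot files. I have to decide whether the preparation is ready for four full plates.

Most people would start by keeping the pilot recipe, and here I agree. A mix without reductant loses cysteine peptides to disulfides and oxidation. For whole-proteome work I would therefore include DTT, skip alkylation, acidify quickly and search for unmodified cysteine, testing it against plain wells because labs disagree on the benefit. But human H4 has no cysteine, so neither of my targets can be lost that way. I'll run the four plates unchanged, randomize the injections, and watch peak quality as usual.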